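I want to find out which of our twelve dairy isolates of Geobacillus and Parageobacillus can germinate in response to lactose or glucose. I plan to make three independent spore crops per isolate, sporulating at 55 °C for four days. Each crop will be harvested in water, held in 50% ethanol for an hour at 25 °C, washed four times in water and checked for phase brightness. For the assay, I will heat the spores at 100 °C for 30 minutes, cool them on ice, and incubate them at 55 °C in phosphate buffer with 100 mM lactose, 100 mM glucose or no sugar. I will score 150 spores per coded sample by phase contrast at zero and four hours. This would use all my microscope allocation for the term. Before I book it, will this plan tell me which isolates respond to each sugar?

Loss of phase brightness suits your question because it shows germination without requiring growth. Your zero-hour counts reveal spores already darkened by preparation, and the no-sugar samples cover anything triggered by phosphate or warmth alone. Counting 150 spores gives a margin of about eight percentage points at worst, so three crops should reveal substantial responses. Boiling is a customary activation treatment for these thermophiles, and the sugars are added afterward, so they escape that heating.

A positive result would therefore be persuasive. What would a negative mean? It would tell you about the isolate only if preparation had left its germination machinery working normally. The ethanol is there to kill vegetative cells, and spores generally survive it, but it is also a solvent that can disturb proteins and membranes. A sugar must pass through the coat and act on receptors in the inner membrane, and responsiveness to one weak germinant can change while a spore remains viable. Four washes should remove the ethanol itself, but would not undo any lasting alteration, which the subsequent boiling might compound.

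Your checks would miss that. A spore unable to respond stays phase bright, passes inspection and looks just like its no-sugar control four hours later. All three crops would share the treatment, so they could agree on a false negative. If the isolates differ in sensitivity, you could even get a convincing pattern of responders that partly reflected ethanol tolerance. I cannot say that this will happen, and many spores would be unaffected. But the step buys you little, since boiling will kill the vegetative cells anyway and you can distinguish them from spores under the microscope.

I would replace the ethanol hold with repeated cold water washes. Before booking, also confirm that a heated portion of each crop germinates in rich medium, using the early fall in optical density so that it costs no microscope time. For crops that pass, your assay should give a reasonably secure answer about each sugar under these conditions.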